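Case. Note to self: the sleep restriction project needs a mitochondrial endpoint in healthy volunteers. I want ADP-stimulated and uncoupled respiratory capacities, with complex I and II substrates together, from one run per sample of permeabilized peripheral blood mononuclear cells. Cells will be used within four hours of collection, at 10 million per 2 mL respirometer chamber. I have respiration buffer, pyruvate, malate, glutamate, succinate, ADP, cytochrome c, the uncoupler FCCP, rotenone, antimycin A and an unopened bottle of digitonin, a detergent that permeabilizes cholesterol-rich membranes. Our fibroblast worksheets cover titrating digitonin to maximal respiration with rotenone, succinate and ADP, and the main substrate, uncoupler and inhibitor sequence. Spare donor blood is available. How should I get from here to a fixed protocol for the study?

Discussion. The natural route is to repeat the fibroblast titration on spare blood cells and adopt whichever digitonin dose gives the highest rate, so let's see whether that holds up. If stimulated cells consume roughly 10 pmol of oxygen per second per million, a chamber uses 100 pmol per second, which is easily measured. It holds about 400 nmol, or an hour's supply at that rate. Only part of the run is that fast, so ordinary reoxygenation covers it. Millimolar substrates and ADP should last too.

What about the detergent? These cells are much smaller than fibroblasts and the bottle is untested, but a fresh titration handles both. I'm less comfortable with what that titration rewards. If additions come every two or three minutes and permeabilization takes five or ten to finish, we credit later additions with the work of earlier ones and overshoot. We then judge that dose within minutes, although the real run exposes mitochondria for perhaps forty before FCCP peaks.

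Would we notice the excess? Not necessarily. Succinate with rotenone bypasses the NADH pathway, and ADP-stimulated respiration can be limited by phosphorylation. If the chain can support 150 units and phosphorylation only 100, we could lose nearly a third of the uncoupled capacity while the titration still shows a plateau. Cytochrome c would reveal outer membrane damage at the time of addition, but would not exclude other or later injury. That is only a risk, but it falls directly on one of your endpoints.

So I'd use the worksheet titration just to find the range. Then, in cells from about three donors at the study density, compare single additions of roughly half, three quarters and all of that dose through the complete sequence at its real pace: pyruvate, malate and glutamate, ADP, cytochrome c, succinate, stepwise FCCP, rotenone and antimycin A.

Fix the lowest dose that gives full ADP-stimulated respiration and an undiminished, stable FCCP maximum, with little cytochrome c response. I'm fairly confident that dose will serve the study, even if it falls below the worksheet optimum.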